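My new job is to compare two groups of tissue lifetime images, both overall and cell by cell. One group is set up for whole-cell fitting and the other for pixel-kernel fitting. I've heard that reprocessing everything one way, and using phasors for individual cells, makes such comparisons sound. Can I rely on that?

Without reprocessing, I risk calling an analysis offset biology: healthy retinal pigment epithelium consistently gives longer mean lifetimes when fitted by cell. One pipeline removes that mismatch, though unequal photon counts could leave some bias. Phasors repeat very well in those cells, unlike fitted components, but labs report differing results.

I'll therefore measure my own offset by fitting a subset twice, and test repeatability on split recordings. Both groups will get one algorithm at similar counts, with components averaged by image and, provided the halves agree, cells compared by phasors.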